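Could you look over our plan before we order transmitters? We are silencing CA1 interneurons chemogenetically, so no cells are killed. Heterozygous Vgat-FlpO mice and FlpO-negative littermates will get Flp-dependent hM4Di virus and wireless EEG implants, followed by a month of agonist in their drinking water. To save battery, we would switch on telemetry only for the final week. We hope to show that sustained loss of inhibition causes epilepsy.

Put your transmitters in carriers. Operated Vgat-FlpO heterozygotes can seize with their interneurons untouched, perhaps half or more, so negative littermates cannot isolate silencing, and late recordings might show only background. The evidence is slim, so check your colony.

Randomize identically operated hM4Di carriers to agonist or vehicle, and add reporter carriers given agonist. After two weeks of recovery, record at least one baseline week of continuous video-EEG, then the entire treatment month. Each week, subtract the controls' mean change in seizure frequency from the silenced group's. If baseline seizures appear, claim worsening at most.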